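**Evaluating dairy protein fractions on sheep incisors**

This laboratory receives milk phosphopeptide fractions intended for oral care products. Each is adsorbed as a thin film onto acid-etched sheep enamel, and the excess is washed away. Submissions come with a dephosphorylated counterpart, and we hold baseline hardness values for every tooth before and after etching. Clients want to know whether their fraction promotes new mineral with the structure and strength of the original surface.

1. **Make artificial saliva the default medium and log its formulation.** This choice matters most. Heavily supersaturated buffers can coat all specimens in disorganized mineral, probably because spontaneous precipitation overwhelms the film's influence. Trace fluoride is no safeguard. Include such buffers only as comparators.

2. **Run a tooth-free blank of each medium for 24 hours at 37 °C.** Inspect it for sediment and monitor extinction at 405 nm. Increasing values suggest particles forming in the bulk, and a fall afterward can reflect their crystallization.

3. **Adjust and retest any working medium that precipitates.** Lower its calcium, phosphate or pH. The retest is needed because a mixture at half concentration may still crystallize quickly.

4. **Pilot with untreated enamel and the dephosphorylated counterpart.** Prefer a medium in which both accumulate little, so that growth can be credited to the fraction.

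5. **Incubate for about six days, exchanging the medium daily.** Withdraw one set at about three days to catch early growth. Surface repair is far slower than conversion in solution, so the blank must not set the timetable.

6. **Image cross-sections.** Require aligned crystals that carry on from the underlying enamel. Diffraction alone is inadequate, since loose deposits can also be hydroxyapatite.

7. **Measure hardness by nanoindentation.** Report (treated − etched)/(sound − etched), which is the share of lost hardness regained. Good repair restores most of the loss, whereas controls should regain little.

8. **Review the pattern before failing a fraction.** When every group bears disorganized deposits, investigate the medium. When a thin ordered layer appears on coated teeth alone, prolong the run, because growth may be incomplete.

These settings are provisional, as they derive from one peptide family outside the body. Gels, stabilized precursors or more fluoride may permit order in concentrated media. Verify any such alternative against the same controls.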